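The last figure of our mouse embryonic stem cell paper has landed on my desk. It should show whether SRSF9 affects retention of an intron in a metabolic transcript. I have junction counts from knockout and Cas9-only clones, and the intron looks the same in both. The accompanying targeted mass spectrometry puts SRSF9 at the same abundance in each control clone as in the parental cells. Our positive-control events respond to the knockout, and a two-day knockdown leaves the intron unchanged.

Could these controls have had too little SRSF9 for its removal to matter? That can happen when selection yields clones expressing well below the starting line, and it hides all but the most sensitive targets. The mass spectrometry answers the question, because ours carry the full parental amount. With responsive positive controls and a knockdown that agrees, I can take the comparison at face value.

I will plot spliced/(spliced + unspliced) for each clone, show the uncertainty, and write that SRSF9 has little effect on this intron in these culture conditions.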